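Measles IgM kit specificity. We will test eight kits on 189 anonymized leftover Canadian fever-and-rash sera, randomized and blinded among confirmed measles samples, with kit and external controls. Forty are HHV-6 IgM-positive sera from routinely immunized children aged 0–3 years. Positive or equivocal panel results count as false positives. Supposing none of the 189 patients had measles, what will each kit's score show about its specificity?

I need to separate not having measles from not having measles IgM, because the scoring treats them as the same. The forty HHV-6 sera come from children aged up to three, and Canadian children receive their first measles vaccine at about twelve months, well within the peak age for roseola. Vaccination produces real measles IgM that commonly lasts one to two months, sometimes longer.

Would enough children fall in that window to matter? With ages spread evenly over three to four years, I would expect roughly two of the forty by chance. The actual number could well be higher, since HHV-6 infections cluster around the first birthday and the vaccine itself can cause the fever and rash that prompt a blood draw. Each such serum costs about half a percentage point overall and 2.5 points in the HHV-6 group. Five would make an analytically perfect kit score 97.4% overall and 87.5% in that group, enough to alter a comparison among good kits. The kits best at detecting weak, waning IgM would be penalized most, especially with equivocals counted against them. Blinding and plate controls cannot reveal this.

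HHV-6 infection could also cause truly nonspecific reactivity, so I cannot simply excuse every positive. A serum reacting in most kits, including capture formats, would suggest real measles IgM, whereas isolated reactions would suggest kit error. With anonymized sera, vaccination dates may not be available to settle it.

I would therefore read each score as the proportion of these non-measles patients who test negative, which probably understates the kit's analytical specificity and may falsely suggest HHV-6 cross-reactivity. I would report the forty separately from the other 149, list equivocals separately, and examine agreement across kits. To measure true assay error, I would use sera from children known not to have been vaccinated in the preceding few months.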